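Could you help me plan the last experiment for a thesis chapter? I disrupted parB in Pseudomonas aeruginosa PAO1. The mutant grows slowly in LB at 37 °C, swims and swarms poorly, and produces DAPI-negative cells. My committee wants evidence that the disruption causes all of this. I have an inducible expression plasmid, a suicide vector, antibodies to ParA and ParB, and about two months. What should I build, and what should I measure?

Spend your two months returning the native locus to wild type. Plasmid copies can overproduce ParB even without inducer and fail to rescue. More surprisingly, a single-crossover integrant can have normal-looking ParA and ParB levels while segregation and motility both stay defective. Sensitivity to protein balance is a likely explanation, but it is unproven.

1. Clone the wild-type region, with homology on both sides of the disruption, into a suicide vector carrying sacB. Isolate and freeze the integrant. Expect it to look mutant, and carry on regardless.

2. Select the second crossover on sucrose. Either allele can remain, so use PCR and sequencing to find clones free of vector, duplication and disruption.

3. Record growth curves for PAO1, mutant, integrant and revertant in the same batch of LB, and fix cells at the same phase. Stationary phase or minimal medium can each roughly double the mutant's anucleate fraction.

4. Count about 1,000 cells to establish the defect, which should be around 2% during growth. Count at least 5,000 to support full rescue. Zero anucleate cells among N gives a 95% upper bound of about 3/N, or 0.06% for 5,000.

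5. Assay swimming and swarming separately, even if growth improves.

6. Blot for both proteins and localize ParB by immunofluorescence. Look for two to four symmetrically placed foci in most growing cells.

If the revertant recovers, you can tell your committee that the defects map to the replaced region. Look for secondary mutations mainly if it does not. Reversion leaves open effects on neighbors and on ParA, which is lost in a parB null. To address ParA, compare a partial deletion retaining ParB's first 90 residues, which should preserve ParA yet remain defective.

The integrant warning rests on an unquantified observation with one null allele in one background, so yours may improve somewhat. Your counts will show whether it does.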